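When an experiment quietly reduces something that living material depends on, the shortfall gets attributed to the variable under study. Nematodes offer an example. Plates containing high doses of ethanol-dissolved auxin, used to eliminate tagged proteins, grow sparser bacterial food for reasons still unknown. A hungry worm may then be scored as one that needed the protein.

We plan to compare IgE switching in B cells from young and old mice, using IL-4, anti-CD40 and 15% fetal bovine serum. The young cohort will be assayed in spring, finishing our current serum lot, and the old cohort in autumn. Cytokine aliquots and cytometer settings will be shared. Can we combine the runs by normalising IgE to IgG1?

An undefined supply changes along with the comparison, so any weakening of it will be counted as biology. Age stands where protein loss did, and serum where the bacteria did, although a new lot could be richer as well as poorer. A poorer one would suggest a false decline with age.

Normalising cannot be trusted to correct this. Serum provides glucocorticoids that promote IgE switching, and even two six-hour interruptions lower IgE while IgG1 scarcely moves. About 100 ng/mL corticosterone or dexamethasone during the interruptions restores it. Whether lots differ enough to matter is untested, so reserve one lot for both cohorts. Failing that, test both lots on the same cells beforehand. If one gives less IgE, titrate corticosterone into it, starting around 100 ng/mL and reducing the dose if IgE overshoots. Combine the runs only if the two media agree.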